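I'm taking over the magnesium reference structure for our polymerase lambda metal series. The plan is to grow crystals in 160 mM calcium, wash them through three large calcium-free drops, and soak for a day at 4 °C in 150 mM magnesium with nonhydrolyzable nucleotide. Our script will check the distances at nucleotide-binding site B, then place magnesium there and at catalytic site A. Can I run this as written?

Most people would ask about carried-over mother liquor, but three large washes should deal with that.

I'm less happy that one site is inspected and two get labelled. Cleaning the liquid around a molecule doesn't prove that every bound species has gone, and a site that exchanges readily can't vouch for another. B may be an especially poor witness, since its metal perhaps comes and goes with the nucleotide. The script could pass a largely calcium-filled A as magnesium, skewing every comparison in the series.

With this growth condition and soak, A can indeed be some 70–80% calcium while B is wholly magnesium. The cause isn't known, and I shouldn't treat so lightly supported a number as exact. Adding a turnover control wouldn't help, because abundant product can coexist with that much calcium.

The script needs changing first. It should try calcium at 0.7 and magnesium at 0.3 in A, summing to no more than one, with B-factors close to the ligands'. I'll vary the starting ratio and inspect the anomalous map, where a blank A counts only if sulfur or phosphorus shows up. If calcium remains, I'll grow the reference crystals without it.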